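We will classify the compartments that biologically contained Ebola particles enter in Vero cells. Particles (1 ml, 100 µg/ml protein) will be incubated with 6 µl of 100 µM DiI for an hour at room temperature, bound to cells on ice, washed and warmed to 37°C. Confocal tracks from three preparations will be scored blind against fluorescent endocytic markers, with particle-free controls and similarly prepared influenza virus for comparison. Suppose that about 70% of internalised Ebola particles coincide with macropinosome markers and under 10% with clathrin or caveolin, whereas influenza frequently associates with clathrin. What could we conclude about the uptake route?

My first thought is what DiI does besides labelling envelopes. It ends up at about 0.6 µM with 0.6% solvent, which is unlikely to damage particles. It can form aggregates that cells might engulf, but these would have to supply most tracks to create this result, and would be obvious in particle-free controls carried through the same labelling. Clumping of the particles themselves could favour large vesicles, though such mild labelling is unlikely to clump most of them.

I also wonder about the ice and rewarming, which pause endocytosis and briefly disturb the cytoskeleton. To mislead me, they would have to disable clathrin uptake through much of the observation period. Influenza undergoes the same handling and frequently meets clathrin, so that route is working and its brief associations are detectable.

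With clean controls, I would conclude that these particles enter Vero cells predominantly by macropinocytosis or a closely related process, with little contribution from clathrin or caveolae. The 70% is a marker overlap, so the remainder need not represent another route. Showing that this uptake is required for productive entry would take pathway inhibition with a functional readout.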